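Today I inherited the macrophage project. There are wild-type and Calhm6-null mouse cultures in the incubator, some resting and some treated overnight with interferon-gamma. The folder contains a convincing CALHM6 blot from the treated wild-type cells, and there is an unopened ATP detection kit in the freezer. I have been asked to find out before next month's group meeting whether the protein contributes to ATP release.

The usual move would be to copy the CALHM1 assay and give the induced cells twenty minutes in EDTA, but that would probably leave both genotypes looking alike. My blot shows total protein, and CALHM6 seems to sit mostly inside the cell until activation brings it to contact sites. Removing external calcium cannot let ATP out through a channel that is not at the surface.

I need to collect while the cells are becoming activated, so this is my plan.

1. I will use the resting cultures, since stimulation induces the protein within about two hours. The pretreated ones would need both stimuli and their own pilot, as that variation is untested.
2. I will seed 48-well plates at 150,000 cells per well, matching the genotypes carefully in case contact matters.
3. I will use ordinary DMEM, leaving its calcium and magnesium alone.
4. I will add poly(I:C) at 50 µg/ml, LPS at 100 ng/ml and ARL 67156 at 1 mM simultaneously. The inhibitor has to be there all along, or ATP will be degraded as it trickles out. Baseline wells of both genotypes get only the inhibitor.
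5. I will wait three hours at 37°C. Any wash or medium change would throw away what I am trying to measure.
6. I will read the supernatants with luciferase against a nanomolar curve made in the same medium.
7. I will work out each genotype's increase over baseline, then take the null increase away from the wild-type increase.

The answer may be on the order of ten nanomolar, depending on volume and cell number. A little lysis could supply that much, so I need LDH readings. I should also see how much spiked ATP survives three hours, particularly with serum.

The evidence behind this recipe is thin, so I will add wells for other time points. Even if it works, I can claim only that release depends on CALHM6. I will not have shown that calcium is required, what opens the channel, or that ATP crosses its pore.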